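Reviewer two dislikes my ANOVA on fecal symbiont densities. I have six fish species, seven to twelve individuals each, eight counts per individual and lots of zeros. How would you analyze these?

I'd use a negative binomial mixed model on the raw counts, with species as a fixed effect and individual fish as a random effect. The reviewer's likely objections are that eight counts from one fish aren't independent and that zero-heavy counts violate ANOVA's variance assumptions. This handles both.

In R, use glmmTMB(count ~ species + (1 | fish_id) + offset(log(amount)), family = nbinom2, data = d). Give every fish a unique ID, and make amount the mass or volume of feces actually examined, allowing for dilution. Test species with a likelihood ratio test, then use emmeans for Tukey-adjusted comparisons and densities with confidence intervals.

Check the fit with DHARMa before adding zero inflation, since the negative binomial often accommodates plenty of zeros. If some fish have no symbionts while others of the same species have many, analyze presence per fish, then density among the positives. A species with only zeros will produce enormous standard errors, so report it descriptively and fit the rest.

If the model won't converge, or the reviewer wants something simpler, average each fish's counts and run Kruskal-Wallis with Holm-adjusted Dunn tests. That is perfectly defensible, especially if the eight counts are subsamples of one suspension.

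Either way, plot one point per fish and report fish as your sample size.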